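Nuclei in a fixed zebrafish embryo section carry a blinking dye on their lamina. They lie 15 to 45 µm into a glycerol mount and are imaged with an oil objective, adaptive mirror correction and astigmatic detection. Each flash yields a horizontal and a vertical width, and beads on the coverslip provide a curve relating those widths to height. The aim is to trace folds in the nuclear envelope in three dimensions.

A flash reports height through wx − wy ≈ kz, so its axial uncertainty is the uncertainty in that difference divided by |k|. Tracing folds therefore depends on keeping k steep.

Light from depth d acquires a path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], with sample index ns, oil index ni and normalized pupil radius ρ, for NAρ below ns. The mirror cancels the low orders, leaving higher-order spherical aberration proportional to d. That residue rounds the spots and lowers k. With one preset, deep folds look flattened, and a new calibration merely stretches noisy positions.

Since stronger astigmatism can raise k again, we solve for the amplitude that holds the curve constant. For each depth, compute W, refocus, subtract only the corrected modes and simulate spots through focus at several amplitudes. Fit them as you would real flashes, and select the amplitude whose curve best matches the beads.

Apply that amplitude after correcting at each nucleus. After drift and focal shift correction, folds seen in overlapping planes should coincide.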